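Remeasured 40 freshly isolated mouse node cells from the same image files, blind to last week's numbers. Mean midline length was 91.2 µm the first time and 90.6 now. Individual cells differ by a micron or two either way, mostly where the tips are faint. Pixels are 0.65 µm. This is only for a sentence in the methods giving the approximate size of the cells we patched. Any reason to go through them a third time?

No, twice is enough. The means differ by 0.6 µm, which is under 1% and less than a pixel, and a micron or two per cell is what you'd expect when placing faint tips.

Use either pass and write something like "Freshly isolated cells were approximately 91 µm long (midline length, n = 40)", adding the SD or range across cells. If these weren't the actual cells you patched, just say which preparations they came from.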